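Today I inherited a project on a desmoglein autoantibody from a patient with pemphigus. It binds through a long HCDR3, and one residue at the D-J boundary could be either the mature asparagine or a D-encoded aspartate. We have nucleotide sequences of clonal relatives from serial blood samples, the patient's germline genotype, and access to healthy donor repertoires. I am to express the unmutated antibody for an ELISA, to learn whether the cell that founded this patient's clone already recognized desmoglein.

I should infer this residue by nucleotide alignment and phylogenetic reconstruction of the patient's own lineage. Choosing the commonest residue in unexposed repertoires matters when a construct must stand in for the cells a vaccine will meet in many people, each making their own junctions. My question concerns the founder of one clone. That single recombination event is exactly what I want, and substituting a residue popular in other people could give me an antibody this patient never had.

My steps are the usual ones.

1. I will clean the reads, collapse duplicates and confirm clonal membership from V and J usage, junction length and nucleotide similarity.
2. I will align the members to the patient's own V, D and J alleles, marking which bases are clearly templated and which may have been added.
3. I will build a tree with a model suited to somatic hypermutation, leaving uncertain junction bases unspecified in the germline reference. Early, lightly mutated relatives should be especially informative.
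4. I will infer the ancestral sequence and examine support for the disputed codon, checking whether other plausible D alignments change it.
5. I will reconstruct the paired light chain as far as the data allow, and express the best-supported ancestor. If both junction residues remain credible, I will express both versions.
6. I will run the ELISA as a dilution series, alongside the mature antibody and an irrelevant antibody of the same isotype.

If the plausible ancestors behave alike, my conclusion does not depend on this residue. If they differ, I will report that the founder's reactivity is unresolved and look for earlier relatives. A negative ELISA will mean only that binding was undetectable under those conditions.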